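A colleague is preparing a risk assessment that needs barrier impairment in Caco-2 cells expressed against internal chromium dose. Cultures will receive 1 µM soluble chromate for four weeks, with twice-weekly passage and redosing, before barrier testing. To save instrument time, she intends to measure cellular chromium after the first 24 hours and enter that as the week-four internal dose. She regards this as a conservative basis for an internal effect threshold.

The shortcut could make the threshold less protective. If the cells hold less chromium at week four than the value entered, any impairment will be assigned to too high an internal dose, and chromium will look less potent than it is.

In A549 cells on this regimen, chromium at harvest settles at roughly a third of the one-day value, possibly through dilution as cells divide and cultures become denser. The same behaviour in Caco-2 would inflate her figure about threefold, but whether this line shows a drop has to be measured.

She should first run two weeks of the regimen with weekly harvests, a parallel 24-hour exposure at 1 µM, and untreated controls. Each internal concentration is the chromium amount divided by the product of cell number and mean cell volume. The chronic-to-acute ratio will show how far, and in which direction, day one misses. The main experiment should also include spare cultures for chromium analysis at week four. The assessment should go ahead with those week-four measurements as its internal doses.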